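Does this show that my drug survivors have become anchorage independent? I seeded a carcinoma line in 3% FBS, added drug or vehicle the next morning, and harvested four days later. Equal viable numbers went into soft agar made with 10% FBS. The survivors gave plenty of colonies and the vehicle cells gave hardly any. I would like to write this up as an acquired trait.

Best answer: Repeat it with an extra control, untreated cells kept in 10% FBS from seeding to harvest, beside your 3% pair. Several days in low serum can nearly abolish colony formation in a capable line, even when the agar contains full serum. If the new control grows while viable 3% vehicle cells do not, your baseline was suppressed. Survivors that beat only that baseline may just have kept or recovered an existing ability. Evidence for this serum effect is thin, so let those wells tell you whether your line shows it.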